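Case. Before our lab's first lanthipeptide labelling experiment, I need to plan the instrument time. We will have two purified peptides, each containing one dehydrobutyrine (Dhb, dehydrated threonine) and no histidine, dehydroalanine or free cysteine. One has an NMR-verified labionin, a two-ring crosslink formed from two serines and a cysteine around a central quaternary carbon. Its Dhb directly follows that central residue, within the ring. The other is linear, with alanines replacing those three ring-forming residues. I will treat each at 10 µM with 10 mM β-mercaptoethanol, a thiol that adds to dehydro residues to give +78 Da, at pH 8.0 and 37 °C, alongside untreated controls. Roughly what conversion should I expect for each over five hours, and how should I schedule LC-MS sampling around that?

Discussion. The linear peptide provides the baseline. Dhb is known to accept thiols much more slowly than dehydroalanine because its methyl group hinders and deactivates the alkene. At pH 8.0, only a few percent of mercaptoethanol is thiolate. Assuming an apparent rate constant of 0.0001 to 0.001 per molar per second, 10 mM thiol gives roughly 2 to 15% conversion in five hours.

The obvious extension is that the labionin peptide reacts equally slowly, or more slowly through crowding. That assumes its Dhb is electronically the same, which verifying the crosslink by NMR does not establish.

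Ordinary Dhb is a poor electrophile partly because its own amide nitrogen donates electron density into the double bond, which requires near coplanarity. Here that amide is attached to a quaternary centre and held within a ring. Twisting it away from the alkene would reduce donation, and converting the alpha carbon to tetrahedral geometry could also relieve strain. A barrier lower by 2 to 3 kcal/mol would accelerate addition about 25 to 130 times, turning a half-life of days into hours or less.

Against this, the ring could shield the alkene or twist its activating carbonyl out of conjugation. However, attack occurs at the beta carbon, which projects outside the ring, while the crowding acts directly on the nitrogen side. Activation therefore seems somewhat more likely, although its size is uncertain. Competing internal addition is unlikely without histidine or free cysteine, and a thousandfold excess makes thiol depletion negligible.

The working prediction is around 10% or less for the linear peptide, with fair confidence, and majority to near-complete conversion for the labionin peptide, more tentatively. Hourly sampling alone risks missing its rise.

Sample the labionin reaction at 0, 2, 5, 15, 30, 60, 120 and 300 minutes, the linear reaction at 0, 60, 120 and 300, and untreated controls at both ends. Quench aliquots immediately with acid so that queue time adds no reaction. Sixteen injections at twenty minutes each, plus setup, fit a seven-hour booking.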